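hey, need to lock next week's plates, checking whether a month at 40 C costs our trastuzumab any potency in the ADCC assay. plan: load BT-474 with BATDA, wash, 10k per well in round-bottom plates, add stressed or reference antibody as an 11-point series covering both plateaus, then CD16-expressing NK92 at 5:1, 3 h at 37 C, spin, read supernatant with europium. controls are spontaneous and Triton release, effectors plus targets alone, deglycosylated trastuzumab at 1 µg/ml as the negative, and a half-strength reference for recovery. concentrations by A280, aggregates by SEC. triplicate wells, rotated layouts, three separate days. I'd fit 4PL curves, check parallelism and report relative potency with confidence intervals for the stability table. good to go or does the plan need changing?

We want a curve shift to reflect damage to the antibody, so let's trace what else could move the signal. The released label leaks from living cells too, which can narrow the assay window. Three hours is within the usual range for BATDA, though, and your spontaneous and Triton wells measure that window directly. NK92 cells can kill without antibody, but the effectors-plus-targets wells capture that, and 5:1 is reasonable for targets so rich in HER2.

Could the negative control mislead us? Deglycosylated trastuzumab still binds HER2 and can inhibit BT-474 growth, but that takes days, whereas we are measuring membrane rupture over hours. Its CD16 binding should be greatly reduced, so we expect roughly background release at 1 µg/ml. Even slight residual killing would not enter the potency ratio, which comes from the stressed and reference curves.

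Now we consider what a month at 40 C does. Deamidation or isomerization in the binding loops could weaken HER2 binding, while fragmentation could remove functional antibody. A single saturating dose might hide those changes, but a full series can reveal the shift. A280 counts damaged protein along with intact protein, which is what we want for potency per unit mass. Aggregates could engage CD16 more avidly and offset a loss, but SEC tells us whether enough are present to make that plausible, and the parallelism check flags altered curve shapes.

Finally, an unchanged result could just mean an insensitive assay. The half-strength reference tests whether we recover a known twofold loss, and the confidence intervals show how large a smaller loss could remain undetected. Comparing against the reference within each run absorbs much of the daily variation in effector activity, while rotated layouts limit position effects.

I am fairly confident that the risk of a misleading potency value is low, since the plausible problems are either controlled or too slow to affect this readout. Lock the plates and go ahead as planned.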